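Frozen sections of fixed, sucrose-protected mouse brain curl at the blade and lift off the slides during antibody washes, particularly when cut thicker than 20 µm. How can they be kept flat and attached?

Above 20 µm, the most reliable fix is to stain free-floating and mount afterwards. Cut at 30 to 40 µm into PBS, where curls relax, stain in well plates, then brush the sections onto charged slides and let them dry until attached before coverslipping.

If they must be stained on slides:

1. Adjust the temperature first, since thick sections curl when the block is too cold. Equilibrate it for 30 minutes at about −18°C, going warmer if sections roll or crack and colder if they wrinkle or smear.
2. Use a fresh blade, set the anti-roll plate just beyond its edge, and cut slowly. Leave an OCT border to hold with a cold brush.
3. Collect onto room-temperature Superfrost Plus slides from a fresh box, avoiding trapped air. Fixed tissue sticks poorly, so switch to gelatin and chrome alum subbed slides if needed.
4. Dry for one to two hours at 37°C or overnight at room temperature. Too little drying is the usual reason for lifting.
5. Wash in a jar without shaking, keep Triton near 0.1%, and avoid boiling retrieval.

If they still lift, post-fix the dried slides in 4% PFA for ten minutes, provided your antigen tolerates it. For future blocks, let the brain sink fully in 30% sucrose and blot it before embedding, because surface sucrose makes tissue separate from the OCT.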